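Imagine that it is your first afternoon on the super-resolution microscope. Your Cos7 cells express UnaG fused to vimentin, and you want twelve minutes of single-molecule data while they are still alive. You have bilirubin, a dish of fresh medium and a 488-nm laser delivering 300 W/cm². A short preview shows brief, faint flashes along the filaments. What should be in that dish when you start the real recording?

Your instinct says that cells and blinking both need air. Yet oxygen cuts each flash short and probably drives the light damage. Scavenge it, and flashes last about five times longer, giving more photons, while replacement bilirubin sustains blinking.

So take phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8. At the last moment, add 0.3–1 µM bilirubin, 560 µg/mL glucose oxidase and 400 µg/mL catalase. Your cells should outlive this exposure by hours. Support comes from just one cell line, so watch that their contents keep moving.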